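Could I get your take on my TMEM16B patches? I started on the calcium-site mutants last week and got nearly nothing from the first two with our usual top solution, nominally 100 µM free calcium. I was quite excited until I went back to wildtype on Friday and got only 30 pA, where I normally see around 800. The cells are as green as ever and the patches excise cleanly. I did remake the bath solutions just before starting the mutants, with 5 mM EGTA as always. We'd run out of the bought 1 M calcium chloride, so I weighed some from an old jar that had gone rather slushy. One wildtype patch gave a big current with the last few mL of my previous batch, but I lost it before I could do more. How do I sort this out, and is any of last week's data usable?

Your new solution almost certainly has far less free calcium than you think. Slushy calcium chloride has absorbed water, so part of what you weighed wasn't salt. With 5 mM EGTA, 100 µM free needs about 5.1 mM total, and being just 10 to 20% short leaves roughly 0.5 to 2 µM at pH 7.2. That is around the foot of the TMEM16B activation curve, and it fits the big current with your old batch.

The quickest test is to add an extra 2 mM calcium from a trustworthy stock to an aliquot of the suspect solution, readjust the pH, and switch between spiked and unspiked on one wildtype patch. Apply the spiked solution first and last to account for rundown. Check the original's pH too, because calcium binding releases protons from EGTA and the buffering is very pH sensitive.

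Then remake the whole series with bought or borrowed 1 M calcium chloride solution, calculating totals with MaxChelator and setting the pH last. For 100 µM and above, I'd leave out EGTA and add calcium directly. HEDTA is a better buffer for roughly 2 to 30 µM. If wildtype stays small, check the EGTA weighing and chloride concentration, and measure free calcium with an electrode, alongside any drops left of the old batch.

Last week's recordings can't show loss of function, since wildtype barely responded either. The mutants may still be impaired, but both need repeating. Keep the files and some suspect solution, since measuring its calcium could rescue them as a low concentration point.

When you repeat them, record wildtype on the same day and include zero calcium, 100 µM, 1 mM and 10 mM, allowing for the added chloride. Calcium-site mutations can shift sensitivity by orders of magnitude, so even a true 100 µM could make a working channel look dead.

If a mutant stays flat at 10 mM, finish with 10 mM cadmium chloride, without chelators, at +60 mV. Cadmium is weak on wildtype TMEM16A but much less affected by single calcium-site mutations, so it can open mutants that calcium cannot. TMEM16B may differ, so try wildtype and untransfected patches first. A reversible current, absent from untransfected patches, shows that the mutant reaches the membrane and can open. No response is inconclusive.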